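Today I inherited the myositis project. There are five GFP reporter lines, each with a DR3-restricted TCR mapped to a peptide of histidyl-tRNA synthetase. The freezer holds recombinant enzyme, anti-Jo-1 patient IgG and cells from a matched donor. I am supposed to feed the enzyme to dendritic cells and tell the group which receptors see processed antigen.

What would my negative control contain? Dendritic cells need this enzyme to make proteins, so they might present it before I add any. A real responder could then be bright everywhere and score near onefold.

I'll split unfed wells, as well as fed ones, between DR blockade and isotype. If blockade lowers a high unfed signal beyond replicate noise, that line stays. I'll also save monocytes from this donor, because they may be quiet enough to show a fed-minus-unfed difference. I can't name the peptide behind the baseline from blockade, so knockdown and more donors would come next.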